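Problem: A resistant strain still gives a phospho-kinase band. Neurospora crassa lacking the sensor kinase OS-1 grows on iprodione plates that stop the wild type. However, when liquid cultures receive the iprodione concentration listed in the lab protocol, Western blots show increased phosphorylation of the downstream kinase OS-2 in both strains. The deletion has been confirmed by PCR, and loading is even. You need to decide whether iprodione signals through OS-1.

Possible cause: Far above the growth-inhibitory concentration, a drug may reach the pathway without its usual sensor. One high dose can therefore hide a real requirement for OS-1.

Remedy: Find the concentration that reduces wild-type growth by 90% (the IC90), and divide your protocol dose by it. Plate values are only a rough guide for liquid cultures. Repeat the blot in both strains with vehicle and about 1, 10 and 100 times the IC90, keeping culture age, medium and exposure fixed.

Judge dependence at the lowest doses that clearly activate the wild type. If the mutant stays flat there and responds only higher up, report the range in which OS-1 is required. If it matches the wild type throughout, OS-1 is dispensable for this response. No universal multiple marks the start of a bypass.

Controls: Compare each strain with its own vehicle lane and with untreated wild type, since deletion can raise resting phosphorylation. Measure target transcripts too, and use osmotic shock to check that a flat mutant can still respond.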